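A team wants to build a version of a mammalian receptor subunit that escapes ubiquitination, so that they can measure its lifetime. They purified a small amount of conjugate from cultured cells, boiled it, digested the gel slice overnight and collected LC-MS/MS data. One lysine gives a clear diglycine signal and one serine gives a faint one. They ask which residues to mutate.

Mutating only the lysine could leave the main attachment site intact. The reason follows from how each signal arises:

Signal = protein amount × occupancy × surviving fraction × detection efficiency.

Lysine's amide bond survives preparation well, whereas heat and prolonged mild alkalinity can break serine's ester. With survival and detection efficiency unknown, intensity cannot rank occupancy. The same product explains why abundant serine and even cysteine conjugates can be identified after boiling while scarce ones may vanish.

Improve survival before choosing mutations. Denature fresh material in SDS at room temperature, omitting thiol reductants and iodoacetamide. Process a ubiquitin-charged E2 and its active-site serine mutant alongside, with ATP-free controls. Search for +114.0429 Da on lysine, cysteine, serine and threonine. Compare overnight trypsin with Arg-C Ultra and Lys-C for 3 hours at pH 5 and 37 °C, since the acidic digest's benefit for diglycine is untested.

Mutate confidently localised sites singly and together, then check for remaining conjugate before measuring lifetimes. Successful standards cannot guarantee that every cellular site was found.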